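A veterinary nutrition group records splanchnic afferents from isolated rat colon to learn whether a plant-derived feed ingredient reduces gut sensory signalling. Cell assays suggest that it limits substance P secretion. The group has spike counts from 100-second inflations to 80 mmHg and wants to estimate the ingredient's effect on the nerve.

Evoked firing equals a direct mechanical part, M, plus a peptide part, S, so blocking secretion removes at most S / (M + S). Brief inflations leave S undetectable, hiding any effect. Prolonged high pressure raises that fraction to about a third. Therefore, record two 40 mmHg references, treat, and fill to 120 mmHg over about 10 minutes. Divide firing above rest by the second reference's peak increase, and compare with vehicle. This rests on limited mouse evidence, so adapt the 1 mL/h mouse rate to rats and confirm that an NK1 antagonist reduces firing.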